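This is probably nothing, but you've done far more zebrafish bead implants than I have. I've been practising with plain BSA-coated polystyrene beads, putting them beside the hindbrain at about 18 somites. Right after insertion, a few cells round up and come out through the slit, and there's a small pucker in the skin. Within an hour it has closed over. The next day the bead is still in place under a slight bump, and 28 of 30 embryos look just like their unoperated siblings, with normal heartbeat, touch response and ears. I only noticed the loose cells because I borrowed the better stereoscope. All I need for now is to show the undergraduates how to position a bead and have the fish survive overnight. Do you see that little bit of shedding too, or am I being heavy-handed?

I haven't done implants myself, but that sounds like normal wound healing, and nothing suggests you're being heavy-handed. Making a slit inevitably damages a few cells, which round up and get pushed out, and the pucker is the skin contracting to close the gap. The better stereoscope has just shown you what was probably happening all along.

Closure within an hour, beads that stay put and 28 of 30 embryos looking like their siblings is a good result. The slight bump is simply the bead under the skin. I would keep your technique exactly as it is.

For the class, borrow that stereoscope again if you can, and point out the loose cells so that students don't go back in to tidy them up. Have them make a slit just big enough for the bead and nudge it a little way past the opening, so that the closing wound doesn't squeeze it out. Allow several spare embryos each, since their first attempts will be rougher than yours.

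It also helps to move part of the clutch to about 24°C after gastrulation, which slows development and gives you a second batch at the right stage if the session runs late. Implant a few yourself the day before, and everyone can see what a successful one looks like.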